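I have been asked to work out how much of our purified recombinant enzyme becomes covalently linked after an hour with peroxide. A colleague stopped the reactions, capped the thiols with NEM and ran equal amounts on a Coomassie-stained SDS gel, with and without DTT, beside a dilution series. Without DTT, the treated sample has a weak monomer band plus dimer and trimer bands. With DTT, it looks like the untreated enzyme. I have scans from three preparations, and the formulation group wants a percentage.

Before I treat band intensity as protein amount, I should ask whether anything could be at monomer size without showing up. That can happen on an immunoblot, where a reversible oxidative modification may stop an antibody from recognizing the monomer. The band then fades and returns with DTT even though much of the protein never changed size, and it takes a diagonal gel, with reduction after separation, to find the distribution.

These scans are of Coomassie-stained pure protein. The dye binds broadly along the polypeptide and needs no epitope, so monomer with oxidized cysteines will still stain. Ordinary densitometry answers the question, and I have no reason to run a second dimension.

1. I will use the dilution series to confirm that the bands lie within the linear range of the stain and scanner.
2. I will subtract local background and integrate the monomer band, M, in each non-reducing lane.
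3. I will integrate the dimer, trimer and any higher smear together as U. Since the enzyme is purified, I can assign this material to it.
4. I will calculate the linked fraction as U/(M + U). Stain follows mass, so this is already the fraction of subunits in linked species. Dividing the dimer by two would count particles, which is not what was requested.
5. I will confirm that the upper bands collapse in the DTT lanes, supporting disulfide linkage. I will also inspect the wells and compare lane totals in case some aggregate failed to enter.
6. I will repeat the calculation for the untreated lanes, then summarize the three preparations with a mean and range.

The formulation group will get the percentage of enzyme migrating as disulfide-linked oligomers after peroxide, with the untreated value beside it.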